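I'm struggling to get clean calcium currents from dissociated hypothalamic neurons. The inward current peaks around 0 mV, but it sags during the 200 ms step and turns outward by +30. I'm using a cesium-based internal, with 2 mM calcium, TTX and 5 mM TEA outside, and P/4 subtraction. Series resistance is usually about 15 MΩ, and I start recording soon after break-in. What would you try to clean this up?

My best bet is residual potassium current. Calcium current should still be inward at +30 mV, and 5 mM TEA leaves plenty of potassium channels unblocked, some of which pass cesium. I'd try these in order:

1. Wait five minutes or so after break-in for cesium to dialyze in, monitoring with a brief step to +30 every 20 seconds. A shrinking outward current implicates leftover potassium.

2. Replace most external NaCl with TEA-Cl, around 100 to 140 mM, and include 20 mM TEA-Cl internally. Add 2 to 4 mM 4-AP outside if a fast outward transient remains, rechecking pH.

3. If the sag persists, replace calcium with 5 mM barium, which reduces both potassium current and calcium-dependent inactivation. Some voltage-dependent decay is normal.

4. Aim for series resistance below 10 MΩ with 70 to 80% compensation. Uncompensated, 15 MΩ gives a 7.5 mV error at 500 pA.

The quickest diagnostic is 100 to 200 µM cadmium. Outward current that survives is contamination, while any that disappears was probably calcium-activated. Check the raw traces too, since an outward component appearing only after P/4 is a subtraction artifact.

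Include 10 mM EGTA, 4 mM MgATP and 0.3 mM GTP internally to limit rundown while you wait. If a little contamination remains in barium, use the cadmium-sensitive difference current.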